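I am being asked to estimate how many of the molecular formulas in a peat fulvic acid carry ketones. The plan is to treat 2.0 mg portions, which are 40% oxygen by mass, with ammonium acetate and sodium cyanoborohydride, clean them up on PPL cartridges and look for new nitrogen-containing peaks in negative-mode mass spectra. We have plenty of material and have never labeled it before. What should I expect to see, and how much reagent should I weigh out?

My instinct is to be generous, but in Suwannee River organic matter a large excess of both reagents lowers the nitrogen-containing signal recovered after extraction. Five times the standard dose can roughly halve it. Nobody knows whether less amine forms or less is recovered and detected. For peat this is only a risk, but I could easily mistake it for an underdose, so I will test the dose once.

Each portion holds 0.050 mmol of oxygen. The starting dose is 10 equivalents of acetate and 2 of cyanoborohydride per oxygen. I will add 38.5 mg of ammonium acetate in 1 mL of anhydrous methanol under argon, wait 30 minutes and add 6.28 mg of sodium cyanoborohydride, with no molecular sieves.

I need duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents, plus a 10/2 pair topped up to 50/10 just before workup. After 48 hours at room temperature, I will evaporate the methanol, redissolve in 250 mL of pH 2 water, record the pH and extract on 1 g PPL cartridges. That belongs in the fume hood, because acid can release hydrogen cyanide.

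Products gain 1.0316 Da per ketone. I will accept those whose product-to-precursor ratio exceeds the reagent-free ratio by a factor tuned on control replicates, about 1.5–1.8. I should expect incomplete loss of precursors, since even in the river material reacting peaks shrink on average by about half at best. My estimates will be lower bounds.

Nitrogen-containing signal and extracted nitrogen per carbon will settle the dose. If 50/10 matches or beats 10/2, I will take the lowest dose that gives the maximum. If both 50/10 and the topped-up pair drop, I will try correcting the pH or desalting and retest. If only 50/10 drops, I will stay near 10/2 and extend to 168 hours if conversion matters more than carbon recovery.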